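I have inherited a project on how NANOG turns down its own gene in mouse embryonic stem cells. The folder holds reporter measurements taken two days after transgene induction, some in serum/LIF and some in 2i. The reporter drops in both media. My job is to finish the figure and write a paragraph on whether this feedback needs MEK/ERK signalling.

The only MEK-inhibited cultures here also contained CHIR99021. With that present, phosphorylated ERK reappears roughly 8 hours after feeding despite 1 µM PD0325901, even in uninduced cells, so these data cannot establish independence.

I need induced and uninduced cultures adapted for two passages to PD0325901 alone in serum/LIF. That should keep ERK suppressed and eliminate the feedback, indicating dependence. Since labs disagree, I'll blot phosphorylated and total ERK in both inhibitor media, early and late after each feed. Only feedback that survives continuously verified suppression would count as independent.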